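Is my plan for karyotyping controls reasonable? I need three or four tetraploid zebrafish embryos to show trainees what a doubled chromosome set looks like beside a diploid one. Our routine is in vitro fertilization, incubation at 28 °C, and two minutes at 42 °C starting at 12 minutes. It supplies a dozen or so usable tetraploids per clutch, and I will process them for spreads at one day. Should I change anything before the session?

Count the chromosomes in several well-separated metaphases from each embryo, because that is what makes it a trustworthy control. You should find about 100 in a tetraploid and 50 in an unshocked sibling. Cells that have burst or overlapped can mislead, so pass over those.

The shock itself can stay as it is. Its start time deserves attention when healthy embryos are in short supply, as they can be in a screen. Among tetraploids that stall and then cleave properly, a larger share look normal at one day after heating at 18 minutes than at 12. Whether that means more per egg is still open, so someone who needed large numbers would compare the two times in split clutches.

You need three or four embryos and your routine supplies about a dozen. A higher yield would add nothing to the session, and the comparison would cost eggs and time.

Pick embryos that stall and then divide regularly, prepare their spreads alongside the diploid siblings, and go ahead with your 12-minute shock.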